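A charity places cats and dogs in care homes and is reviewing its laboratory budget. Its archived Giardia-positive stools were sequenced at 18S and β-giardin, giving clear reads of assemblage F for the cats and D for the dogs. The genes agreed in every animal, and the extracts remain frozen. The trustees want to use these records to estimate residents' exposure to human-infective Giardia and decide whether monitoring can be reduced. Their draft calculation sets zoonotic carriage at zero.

**Question 1. Do the records justify the zero?**

No. They establish that F and D are present, but leave every animal's zoonotic status undetermined. When assemblages share a host, a PCR may copy one so much better that the other never appears in the chromatogram. Both 18S and β-giardin often miss B, so the second result can simply repeat the first one's omission. A zero entered here would carry that omission through the whole exposure calculation.

**Question 2. How should the laboratory obtain a defensible input?**

1. Confirm that the 18S fragment includes the 5′ positions needed to recognise F.
2. Add glutamate dehydrogenase for every extract. It can expose B missed at both other loci, although most reactions may fail. Triose-phosphate isomerase or assemblage-specific PCRs are reasonable supplements that also need checking.
3. List every assemblage detected in each animal. Read F, F and B as a probable mixture. Repeat surprising findings, since contamination or recombination can also cause disagreement.
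4. Mark "yes" for reliable A or B anywhere. Mark "no", meaning none detected, only when assays capable of revealing both in mixtures have worked. If those assays failed or were skipped, keep "undetermined". This distinction matters most.
5. For each assay and assemblage, divide the samples it detected by those detected by any assay, treating cats and dogs separately. This flatters sensitivity because infections missed by everything are uncounted. Known DNA mixtures give a more direct test.

**Question 3. What should the trustees receive?**

With Y animals marked yes and U undetermined among N infected animals, report Y/N as minimum carriage and state U alongside it. While U is large, a low minimum cannot justify reducing monitoring. Do not adjust it using another laboratory's miss rates, because the evidence is scant and may depend on primers. Explain also that finding A or B indicates potential exposure and does not demonstrate transmission to residents.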